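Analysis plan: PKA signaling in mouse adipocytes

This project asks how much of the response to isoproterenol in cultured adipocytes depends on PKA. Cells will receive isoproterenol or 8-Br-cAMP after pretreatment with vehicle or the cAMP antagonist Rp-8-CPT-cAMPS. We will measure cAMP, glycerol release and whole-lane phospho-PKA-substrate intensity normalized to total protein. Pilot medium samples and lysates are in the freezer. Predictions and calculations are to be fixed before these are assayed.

Phosphorylation and glycerol release will have separate predictions. If the antagonist abolishes analog-evoked phosphorylation, we expect it to remove part of the isoproterenol-evoked signal, even if maximal glycerol release is preserved. Lipolysis may require only a fraction of the PKA activity represented in a lane, so using it as a proxy could understate inhibition of phosphorylation.

We will collect matched concentration curves for all three measurements and compare the stimuli at doses giving similar lane intensity. Blot inhibition will be 1 − (rise above basal with antagonist)/(rise above basal with vehicle).

For glycerol, we will report the maximum and ΔpEC50, defined as control minus inhibited, with the fold shift given by 10^ΔpEC50. An unchanged maximum alone will not count as evidence of PKA independence. Expressed PKI peptide and an inactive control will provide a second test, with effective delivery confirmed by blot.

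These expectations rest on limited evidence from smooth muscle. If our curves reveal little reserve for lipolysis, both endpoints may decline together.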